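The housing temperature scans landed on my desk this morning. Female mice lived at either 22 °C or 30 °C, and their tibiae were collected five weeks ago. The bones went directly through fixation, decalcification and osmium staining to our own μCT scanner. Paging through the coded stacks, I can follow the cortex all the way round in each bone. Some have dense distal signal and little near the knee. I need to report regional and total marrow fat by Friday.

These images arise because osmium binds lipid and absorbs X-rays strongly, so bright marrow voxels show the fat present at staining. That represents the animal's fat provided the marrow stayed put. It can fail in tibiae kept for years and then flown, where the proximal wall may split and release its contents, although the exact cause is unsettled. Proximal and total values then read low despite normal distal signal.

My bones are five weeks from dissection, were scanned here and have complete walls. There is no breach to explain the dim proximal regions, and mice often have little fat there anyway. I will use the standard analysis and keep every bone.

I will outline the cavity, taking the proximal region from the growth plate to the tibia-fibula junction and the distal region below it. One threshold will serve for all scans. Fat volume is the number of positive voxels times voxel volume, and fat percentage is 100 times fat volume divided by marrow volume. Then I can decode the samples and compare the two temperatures.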